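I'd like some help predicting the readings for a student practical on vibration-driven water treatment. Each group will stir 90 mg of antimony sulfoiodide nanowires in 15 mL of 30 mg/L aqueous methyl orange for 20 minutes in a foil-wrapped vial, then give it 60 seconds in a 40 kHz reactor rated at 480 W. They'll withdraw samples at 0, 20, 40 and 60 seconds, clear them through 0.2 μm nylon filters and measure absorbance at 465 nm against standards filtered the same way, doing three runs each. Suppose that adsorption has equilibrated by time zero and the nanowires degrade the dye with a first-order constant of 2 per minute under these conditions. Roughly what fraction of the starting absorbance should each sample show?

For first-order loss, the fraction of dye remaining is exp(−kt). With k equal to 2 per minute, each 20-second interval multiplies the concentration by exp(−2/3), or about 0.51. Since adsorption has already equilibrated, the proper reference is the filtered time-zero sample, which may read well below the original 30 mg/L solution.

Ultrasound could also bleach the dye without any nanowires, because collapsing bubbles generate hot spots and hydroxyl radicals. However, methyl orange is an involatile anion that stays outside the bubbles, and radical production at 40 kHz is modest, so unaided bleaching generally takes tens of minutes to hours. Lowering the final fraction from 0.14 to even 0.10 would require an extra rate constant of about 0.3 per minute, whereas a rough expectation is a few hundredths or less. Bulk warming will not decompose the dye within a minute either.

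Nylon can bind anionic dyes, so filtration could also remove some colour. A constant proportional loss cancels in the ratio, while any greater proportional loss from dilute samples will appear in the identically filtered standards and can be corrected from that curve. This holds provided that each sample and standard passes through a fresh filter in the same volume.

The samples at 0, 20, 40 and 60 seconds should therefore show roughly 1.00, 0.51, 0.26 and 0.14 of the time-zero absorbance. The colour will halve about every 21 seconds, and a plot of ln(A/A₀) against time should be close to a straight line with a slope of −2 per minute.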